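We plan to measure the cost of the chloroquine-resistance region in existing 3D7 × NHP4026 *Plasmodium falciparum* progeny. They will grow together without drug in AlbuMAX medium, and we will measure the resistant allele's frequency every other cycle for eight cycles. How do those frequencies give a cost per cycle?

Suppose resistant and sensitive parasites multiply R-fold and W-fold each cycle. With resistant fraction p, the odds after t cycles equal the starting odds times (R/W)^t. Taking logarithms gives

ln[p/(1−p)] = constant − st, where s = ln(W/R).

For some genotypes, such as an invasion-ligand knockout, s can be tiny in AlbuMAX yet large in human serum, which calls for competing in both. However, this region in these progeny has a similarly large cost in either medium. Use AlbuMAX as planned, regress the log odds on 48-hour cycles, and report minus the slope.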